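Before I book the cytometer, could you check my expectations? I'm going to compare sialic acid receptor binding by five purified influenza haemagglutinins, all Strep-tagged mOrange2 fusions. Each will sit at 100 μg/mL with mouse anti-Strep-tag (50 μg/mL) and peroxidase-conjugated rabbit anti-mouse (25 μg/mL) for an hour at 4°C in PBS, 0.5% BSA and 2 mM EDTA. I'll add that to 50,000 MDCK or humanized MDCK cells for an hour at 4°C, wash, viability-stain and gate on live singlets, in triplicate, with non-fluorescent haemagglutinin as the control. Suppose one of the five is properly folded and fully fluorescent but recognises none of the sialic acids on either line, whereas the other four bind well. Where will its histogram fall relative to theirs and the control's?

Let's ask what could hold mOrange2 on a cell when the haemagglutinin cannot. We have a lot of protein in multivalent complexes, so some sticking is possible, and our non-fluorescent control won't report it. To mimic binding, though, it must survive washing. mOrange2 is soluble and monomeric, the Strep-tag has no expected surface partner, and MDCK cells lack the Fc receptors that capture immune complexes on leukocytes. Peroxidase carries plant glycans, but we expect little lectin capture on these cells, especially with EDTA present, and without substrate it adds no meaningful signal. BSA reduces adsorption, the cold suppresses uptake, and our gates remove sticky dead cells and clumps.

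Could the handling create a signal instead? EDTA loosens cell contacts without creating receptors, and the antibodies multiply existing affinity, which doesn't help a protein that recognises nothing there. The viability dye could spill into the orange channel, but live cells take up little and the control shares it.

So we expect the non-binder's histogram to overlap the control's, or sit just slightly to its right, on both lines, and to lie well to the left of the four binders. Being fully fluorescent won't make the cells bright if it washes away. Go ahead and book.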